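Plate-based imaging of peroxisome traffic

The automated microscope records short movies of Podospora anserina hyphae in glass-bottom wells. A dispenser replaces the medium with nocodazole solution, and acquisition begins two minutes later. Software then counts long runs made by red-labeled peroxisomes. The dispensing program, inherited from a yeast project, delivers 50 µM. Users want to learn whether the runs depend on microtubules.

1. Replace the inherited dose with a starting value of 350 µM. Podospora bundles can withstand even 175 µM during brief exposure, and the software would count runs along them as drug-resistant movement.

2. Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO and use 10.5 µL per mL of final medium. This gives about 1.1% DMSO, whereas a 10 mM stock gives 3.5%. Match the solvent in control wells.

3. Dilute immediately before dispensing and look for crystals, because the drug is poorly soluble in water.

4. Run a calibration row of tubulin-GFP hyphae at roughly twofold intervals from 30 to 350 µM, with the same two-minute delay. Adopt the lowest dose that eliminates bundles. Support for the high dose is limited and results elsewhere are mixed, so this row decides.

5. Record tubulin alongside peroxisomes and count runs over complete movies. Continued traffic is inconclusive unless the bundles are visibly gone.

6. If runs stop, wash out the drug and look for recovery, since a high dose could simply be toxic.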